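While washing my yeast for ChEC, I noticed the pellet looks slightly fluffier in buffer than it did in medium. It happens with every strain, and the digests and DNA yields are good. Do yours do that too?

A slightly fluffier pellet in buffer is normal, and with good digests and yields there is nothing to fix. Yeast pack differently as the salts and pH around them change, which fits with your seeing it in every strain.

Just pipette off the supernatant instead of pouring, so you don't lose cells. If a pellet starts to slide, leave a few microliters behind or spin for another 30 seconds.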